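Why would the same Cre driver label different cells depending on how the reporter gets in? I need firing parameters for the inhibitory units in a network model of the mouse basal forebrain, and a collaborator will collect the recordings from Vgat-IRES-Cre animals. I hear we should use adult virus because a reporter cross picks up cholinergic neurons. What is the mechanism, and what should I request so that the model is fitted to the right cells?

The likely reason is that cholinergic neurons make Cre briefly during development, though reporter leak or sporadic recombination could also explain it. What is certain is that recombination is permanent and passes to daughter cells. An inherited reporter thus accumulates label from every age, while an injected one responds only after delivery.

In practice, the Vgat cross can mark most cholinergic neurons, and adult AAV marks very few. The evidence extends only to ZsGreen in the horizontal diagonal band and ventral pallidum/substantia innominata. Fitting to such a mixture would give your inhibitory units partly cholinergic properties. Should you add cholinergic units, ChAT-Cre usually gives about nine in ten correct cells or better with either method.

Different labs see different labeling, so have your collaborator stain for ChAT at the recording age and site. That catches mislabeled cells under any of the explanations, and with virus it should show minimal overlap. Ask for Cre-dependent AAV at eight weeks, staining and recordings four weeks later, and fit your inhibitory units to those virus-labeled cells.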